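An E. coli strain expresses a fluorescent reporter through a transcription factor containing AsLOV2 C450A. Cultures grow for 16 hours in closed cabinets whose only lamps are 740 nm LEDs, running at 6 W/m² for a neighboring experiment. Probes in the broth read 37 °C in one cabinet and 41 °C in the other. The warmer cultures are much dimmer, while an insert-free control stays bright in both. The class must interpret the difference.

**1. When can illumination confound a C450A experiment?**

Hours of continuous blue light, even at modest intensity, can switch the mutant off and conceal its response to heat.

**2. Does that apply in these cabinets?**

It does not. The lamps emit at 740 nm, which the domain's flavin does not absorb, so the cultures are effectively in darkness.

**3. How should the difference be reported?**

Report it as ordinary thermal repression. Divide each fluorescence reading by culture density, then divide the 37 °C value by the 41 °C value.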